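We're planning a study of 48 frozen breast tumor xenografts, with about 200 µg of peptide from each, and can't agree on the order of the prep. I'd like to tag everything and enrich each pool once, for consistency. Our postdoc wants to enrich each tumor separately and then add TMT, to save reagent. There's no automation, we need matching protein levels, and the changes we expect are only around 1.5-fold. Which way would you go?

I'd label first and enrich each pool, because variation between 48 manual enrichments could obscure 1.5-fold changes. It also gives you protein levels from the same labeled material.

1. Design three TMTpro 18-plexes, each with 16 tumors balanced across groups and two channels of an all-tumor reference.
2. Label 100 to 150 µg per tumor, using twice that mass of reagent in a small volume to control cost.
3. Confirm over 98% labeling and even mixing before quenching and pooling.
4. Desalt, reserve 5% for protein levels, enrich the rest on Fe-NTA, and fractionate both. TMT-labeled phosphopeptides can escape into the flow-through in standard loading buffers. This may differ with TMTpro and your resin, so first compare your buffer with 0.5% acetic acid on spare labeled digest.

Your postdoc's order makes sense with automation and milligram inputs, but here the protein measurements would need separate labeling, eroding the savings. Search human and mouse sequences together, since varying stromal content can mimic regulation.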